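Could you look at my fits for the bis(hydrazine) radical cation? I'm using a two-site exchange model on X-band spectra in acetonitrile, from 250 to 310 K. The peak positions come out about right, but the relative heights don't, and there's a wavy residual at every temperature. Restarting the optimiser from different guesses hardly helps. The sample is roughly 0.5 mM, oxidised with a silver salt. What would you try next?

I'd try a better line-width model first. Without seeing the fits, my best bet is that you're using one width for every line. Derivative heights go as the inverse square of width, so small errors spoil the heights while leaving positions right, and restarting can't fix that.

Compare the two halves of the spectrum. If the high-field side is broader, especially when cold, incomplete averaging of the nitrogen anisotropy is likely, so add width terms linear and quadratic in the nitrogen quantum number. If the misfit is symmetric, include the unresolved protons explicitly, since they exchange too, and allow the two nitrogens in each hydrazine different couplings. Constrain these with the monohydrazine cation at matching temperatures, if you have it, using ENDOR for the hidden couplings if available. Refit its remaining width with those protons included, or you'll count them twice.

Next, suspect a second species, such as diradical dication or a decomposition product. A residual that keeps its shape across temperatures points that way. Remake the sample with about 0.3 equivalents of oxidant and filter out the silver. Dilute a portion threefold and degas it, as sharper lines would reveal intermolecular exchange or oxygen broadening.

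If every line has unequal lobes, fit a small dispersion admixture and retune using a capillary, because acetonitrile is lossy.

Finally, fit all temperatures together with shared couplings. If some residual survives, quote the spread of rates across reasonable models as your uncertainty.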